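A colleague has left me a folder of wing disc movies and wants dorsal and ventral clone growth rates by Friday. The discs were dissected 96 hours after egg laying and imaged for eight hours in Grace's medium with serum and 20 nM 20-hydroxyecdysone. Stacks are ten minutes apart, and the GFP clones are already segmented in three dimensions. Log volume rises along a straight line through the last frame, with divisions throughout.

Before calculating anything, I should ask whether I trust the culture. The case that would worry me is a long recording of young discs, around 72 hours old, whose growth can tail off in low-ecdysone medium although they still look fine. There I would test adenosine deaminase at about 8.3 ng/ml before invoking insulin or a built-in size limit, since extracellular adenosine can restrain proliferation.

These discs were taken at 96 hours. The medium was developed mainly for older discs like these, which can grow without the enzyme, and the steady slopes and continuing divisions show that they did. I have no reason to request new cultures or a different recipe.

I'll proceed with the existing movies. Each hourly volume will be the mean of three consecutive frames, and each rate will be ln(V₂/V₁)/(t₂ − t₁). Then I'll average the clones within each compartment and compare dorsal with ventral as paired values from each disc. My colleague will get those rates and the hourly plots, labelled with the age and culture conditions.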